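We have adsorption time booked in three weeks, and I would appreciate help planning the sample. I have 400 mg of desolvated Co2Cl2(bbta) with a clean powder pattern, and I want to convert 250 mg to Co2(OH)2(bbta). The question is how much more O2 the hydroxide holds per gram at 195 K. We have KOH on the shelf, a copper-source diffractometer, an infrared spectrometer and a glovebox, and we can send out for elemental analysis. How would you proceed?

Your most important decision is the base, and I would choose aqueous ammonia. KOH has precedent, but it may convert a meaningful part of your sample to Co(OH)2, most likely by separating cobalt from the linker. Working air-free would not stop this, and the added nonporous mass would shrink the very gain you want to measure. Ammonia at 1 M has over 200 times less free hydroxide than 1 M KOH, yet keeps generating more as the exchange consumes it.

Allow about a week, and save your starting pattern for comparison.

On days one to three, keep the 250 mg in 250 mL of 1 M aqueous ammonia at room temperature. Filter every 24 hours and replace the liquid until you have completed three soaks. Do not economize on volume or changes, since these remove the chloride. A capped bottle in the hood will do.

On days four to six, switch to room-temperature water, renewed daily, and continue longer if it still tests basic.

On day seven, collect the powder, which should be yellow-orange, and rinse it with methanol. Heat it at 160 °C under vacuum for 12 hours, then handle it only under nitrogen.

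Next, request chlorine and CHN analyses. Chlorine can drop under 0.01 wt%, so repeat the ammonia treatment if much remains. The calculated composition is 23.25% C, 1.30% H and 27.11% N, and a shortfall in carbon and nitrogen points to retained water or inorganic contamination. Scan for Co(OH)2 around 19°, 32.5° and 38° 2θ, remembering that cobalt fluorescence obscures small peaks and amorphous phases will not show.

Good material should have a lone O–H band near 3648 cm⁻¹ and a BET area of roughly 1470 m²/g. At 195 K and 1 bar, expect around 7.6 mmol/g of O2, a little over twice the chloride's uptake.

Results elsewhere have been mixed, and these conditions are not known to be the best, so let your own checks decide whether the batch is ready.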